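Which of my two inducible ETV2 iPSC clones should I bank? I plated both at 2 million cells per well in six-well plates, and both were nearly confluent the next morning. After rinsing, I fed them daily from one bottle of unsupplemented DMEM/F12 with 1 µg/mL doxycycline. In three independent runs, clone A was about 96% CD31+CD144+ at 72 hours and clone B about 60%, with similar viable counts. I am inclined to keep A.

Purity after ETV2-only induction reflects the culture conditions as well as the clone. A capable line can score badly if it starts sparse or receives insulin, for example through Advanced DMEM/F12 or ITS. Your cultures were nearly confluent, rinsed and fed unsupplemented DMEM/F12, so those explanations do not apply. The repeated gap can be read in the usual way, as a difference between clones under these conditions. Bank A after your routine identity, karyotype and mycoplasma checks. With similar viable counts, it also gives you more endothelial progenitors per well.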